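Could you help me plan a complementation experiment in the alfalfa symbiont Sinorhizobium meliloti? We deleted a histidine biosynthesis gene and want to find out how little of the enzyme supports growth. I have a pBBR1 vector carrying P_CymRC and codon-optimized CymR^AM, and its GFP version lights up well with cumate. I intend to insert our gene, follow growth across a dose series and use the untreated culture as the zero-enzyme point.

Change the repressor first, because your untreated cells may make enough enzyme to grow. CymR^AM contains S110G and A171V, which weaken the off state and compress the dose range on pBBR1. Put back both Ser110 and Ala171, leaving P_CymRC and the other optimized codons intact.

That combination is the best starting point, but its advantage is known only from E. coli and Burkholderia. Test it beside the evolved and canonical circuits on your backbone, and check whether your strain degrades cumate.

Titrate from a few micromolar to 200 µM, or further if needed for a plateau, with a solvent-only control. Divide blank-subtracted fluorescence by blank-subtracted OD600, and score basal output, maximum and graded range individually.

Next, blot uninduced cells and assay the enzyme's product against the mutant carrying an empty circuit. A blank blot does not establish zero activity. If residual activity supports growth, try a single chromosomal copy and retest. Finally, grow empty-circuit and bare-backbone controls in histidine-supplemented medium, with and without cumate, to detect effects of the repressor itself.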